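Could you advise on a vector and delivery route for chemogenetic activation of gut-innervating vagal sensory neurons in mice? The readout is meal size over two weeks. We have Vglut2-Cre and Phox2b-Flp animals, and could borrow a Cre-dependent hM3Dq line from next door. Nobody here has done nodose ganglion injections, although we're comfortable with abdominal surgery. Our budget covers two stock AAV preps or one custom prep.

I'd inject a retrograde AAV carrying Cre- and Flp-dependent hM3Dq (AAVrg, Con/Fon design, with a neuronal promoter and fluorescent tag) into the stomach and duodenal wall of Vglut2-Cre; Phox2b-Flp mice. This uses your abdominal surgery skills, and the intersection favours nodose neurons: Phox2b excludes spinal afferents, while Vglut2 excludes most vagal motor neurons. Check for a stock prep before paying for a custom one.

Aim for about 10^13 vg/ml, and place 6 to 10 injections of 0.5 µl into the muscle wall with a glass pipette, adding Fast Green to reveal leaks. Allow four weeks for expression. Retrograde yield from the gut is variable, so pilot three or four mice first. Examine both nodose ganglia, the brainstem, thoracic dorsal root ganglia and myenteric plexus, since some enteric neurons may express both drivers. Agonist-induced Fos in the nucleus of the solitary tract is a useful functional check.

For feeding, give CNO at 1 mg/kg or deschloroclozapine at 0.1 mg/kg intraperitoneally, 15 to 30 minutes before dark onset. Habituate mice to injections, counterbalance drug and vehicle days, and analyse meal size and number over the first few hours. Give the same virus and drug to littermates lacking one recombinase, which saves buying a control vector. For sustained activation, use agonist in the drinking water, accepting variable dosing and possible desensitisation.

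There are two reasonable alternatives:

- Stock AAVrg-hSyn-DIO-hM3Dq-mCherry in the gut wall of Vglut2-Cre mice is quicker and cheaper, but also recruits spinal afferents, so smaller meals could reflect pain.
- If you can get surgical training, bilateral nodose injection of stock AAV9-DIO-hM3Dq in Vglut2-Cre mice usually labels more neurons, but includes heart and lung afferents.

I'd skip the borrowed line, because crossing it to Vglut2-Cre would put hM3Dq in glutamatergic neurons throughout the nervous system. Whichever route you take, add a conditioned taste avoidance test to help distinguish satiation from malaise.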